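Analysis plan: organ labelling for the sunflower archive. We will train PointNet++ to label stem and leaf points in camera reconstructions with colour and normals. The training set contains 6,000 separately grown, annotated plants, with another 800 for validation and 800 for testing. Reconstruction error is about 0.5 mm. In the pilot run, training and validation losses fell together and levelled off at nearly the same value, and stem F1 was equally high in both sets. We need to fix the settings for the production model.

We will use ordinary, mild augmentation. Each training cloud will receive a fresh point subsample, a random rotation about the vertical axis, and Gaussian coordinate jitter with a standard deviation of 0.5 mm, converted to the units of the scaled cloud. The jitter serves only to represent measurement error.

Much stronger jitter deserves a search when a network has just a few dozen plants with colour and normals and overfits them, so that held-out loss climbs while training loss falls. Noise large enough to destroy organ shapes can then improve stem labelling, probably because positions can no longer be memorised.

Here there are 6,000 training plants, and the network already labels unfamiliar plants as well as familiar ones. There is no overfitting for heavy noise to correct, so we will proceed with the mild setting.

Evaluation clouds will receive no jitter. We will keep the checkpoint with the best validation stem F1, run it once on the test plants, and report F1 for each class.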